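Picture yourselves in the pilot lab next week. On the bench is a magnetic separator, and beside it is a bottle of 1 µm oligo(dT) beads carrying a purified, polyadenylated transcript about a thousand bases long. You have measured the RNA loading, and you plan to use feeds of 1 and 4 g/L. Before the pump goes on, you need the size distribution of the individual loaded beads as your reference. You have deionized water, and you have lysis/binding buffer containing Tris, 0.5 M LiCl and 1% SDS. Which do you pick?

If you remember that salt screens repulsion, you probably chose water. Here that reasoning gets the order backward. In water, these loaded beads can form clusters of roughly three to six microns within minutes, even under vigorous stirring, with larger clusters at higher concentration. In the salty detergent buffer, they stay around 1.1 microns.

Why? Probably RNA links them and adsorbed SDS protects them. That is an inference from one bead type, which you could check with unloaded beads and detergent-free buffer.

So pick the buffer. Probe-sonicate 0.4 liters for one minute at about 50 kilowatts per cubic meter. You find that setting by heating water with the probe and multiplying density by specific heat capacity by the temperature rise per second. Take your most concentrated feed first, size it at once and every five minutes while stirring, and look under the microscope. Check that the beads still bind RNA.

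Then keep sizing during separation, and sonicate again if the size drifts. Magnets catch clusters more easily, so water would flatter your separator.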